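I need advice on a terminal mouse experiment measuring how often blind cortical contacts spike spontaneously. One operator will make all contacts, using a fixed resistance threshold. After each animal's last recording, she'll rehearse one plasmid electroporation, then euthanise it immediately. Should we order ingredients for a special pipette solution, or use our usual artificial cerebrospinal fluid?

Inconsistent judgement of contact would be the standard worry, but your fixed threshold handles that.

Pulsing a mouse neuron open in sodium-rich fluid does catch my eye. When expression is the goal, that combination fails despite good contacts, perhaps because the permeable cell loses its ion balance, and you'd want potassium gluconate internal solution.

Your rehearsal cell may well suffer in that way. But every measurement from that mouse will already be saved, and nobody will look for expression. Later damage cannot change earlier spike counts.

Use your usual fluid. Stop at your threshold, release pressure, record for the same interval at every contact, and report the fraction that fire.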